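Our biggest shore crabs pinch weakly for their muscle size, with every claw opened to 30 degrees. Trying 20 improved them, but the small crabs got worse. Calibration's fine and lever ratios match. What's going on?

Most likely the best opening angle changes with claw size. The closer muscle gives peak force over a limited range of lengths, and matching lever ratios doesn't mean the fibres are equally stretched. Your big crabs seem to be overstretched at 30 degrees, while the small ones are too short at 20. Simple weakness wouldn't explain the opposite responses, and a compromise of 25 could still leave a size bias.

Take five or six crabs from each of three size classes and test from 10 to 40 degrees in 5 degree steps, extending the range if force is still rising at either end. Shuffle the order, allow several minutes between pinches, and spread the trials over a few days, repeating one angle to catch fatigue or fading willingness. Keep temperature constant, treat crushers and cutters separately, and mark the contact point at the same fraction of dactyl length. Check the angle from a photograph, because a claw that slides along the bars changes both its opening and its leverage.

Then compare peak force per unit of muscle cross-sectional area. If the large crabs catch up, run the study with each size at its own optimum, interpolating for those in between. If a full series is impractical, test every crab at 15, 20, 30 and 35 degrees and keep its best.

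Should a gap remain, check what you mean by muscle size. Force follows area, so force per gram falls with size even in identically built claws. Use apodeme area with a correction for fibre angle. After that, look at condition, since the biggest crabs often go a long time between moults and can have worn or damaged claws that they won't load fully. Record sex, shell colour and tooth wear, and leave out recently moulted animals and regenerating claws.

Keep your existing readings, as they already give you two points on the curve for every crab tested at both angles.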